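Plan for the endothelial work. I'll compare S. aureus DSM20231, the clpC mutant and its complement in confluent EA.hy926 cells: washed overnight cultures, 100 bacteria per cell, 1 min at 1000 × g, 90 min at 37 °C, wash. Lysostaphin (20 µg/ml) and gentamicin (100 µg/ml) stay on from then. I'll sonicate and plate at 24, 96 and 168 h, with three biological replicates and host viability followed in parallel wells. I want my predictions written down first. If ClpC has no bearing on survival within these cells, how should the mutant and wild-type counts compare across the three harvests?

The spin brings bacteria onto the monolayer together, and the 90 min incubation allows uptake, mainly through fibronectin-binding proteins and host integrins. Lysostaphin and gentamicin then kill whatever remains outside or is later released. Each count therefore reflects the number that entered, followed by the balance of intracellular growth, killing and loss from dying host cells.

One thing to consider is whether a week in antibiotics could separate the strains by itself, since gentamicin slowly enters cells by pinocytosis. That may lower the absolute counts, particularly late on, but all three strains get the same exposure in the same background. It would take a strain difference in susceptibility to shift their ratio, and nothing here points to one. The parallel viability wells will show whether the monolayers hold up equally.

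If ClpC has no bearing on survival, I predict that mutant and wild-type counts will match within experimental scatter at 24, 96 and 168 h, given comparable inocula and uptake. The complemented strain should track them. Counts will probably fall substantially over the week, but they should fall together, leaving a mutant to wild-type ratio near 1 at each harvest. A difference in entry alone would give a constant offset with parallel curves on a log scale, and it would disappear on normalizing each strain to its own 24 h count.

I will compare log10 CFU within each biological replicate, along with the fractions remaining at 96 and 168 h. With three replicates, an isolated difference of roughly twofold could easily be noise, especially at the last harvest when colonies are fewest. The result that would contradict this prediction is a reproducible gap that widens with time, disappears with complementation and occurs with similar host viability. Otherwise, the expected picture is three overlapping, declining curves.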